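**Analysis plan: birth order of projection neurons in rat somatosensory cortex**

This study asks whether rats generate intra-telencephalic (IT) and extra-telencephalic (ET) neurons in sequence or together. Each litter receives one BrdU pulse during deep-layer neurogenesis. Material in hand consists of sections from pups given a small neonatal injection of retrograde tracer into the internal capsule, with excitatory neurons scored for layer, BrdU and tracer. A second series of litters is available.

**Classification.** Untraced cells in the existing sections will remain unassigned. In mice, small capsule injections miss an early, non-callosal cohort, so treating untraced cells as IT can invert the apparent sequence. IT identity will require labeling from the corpus callosum before transient axons are lost.

**Labeling.** The second series will receive saturating injections of 0.5% fluorescent cholera toxin B into that tract. Pilots will start from the mouse schedule of injection on postnatal day 5 and collection on day 10. Because these settings cannot be assumed to suit rats, we will adjust age, coordinates and volume until contralateral labeling plateaus, checking confinement two hours after injection.

**Quality control.** Brains must show tracer in most upper-layer neurons. A subset will receive a second color subcortically, and appreciable overlap will prompt revalidation.

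**Outcome.** Within each contralateral layer and birth date, the IT fraction will equal callosally labeled BrdU-positive excitatory neurons divided by all BrdU-positive excitatory neurons. Negative deep-layer cells will be presumptive ET. Cells lacking both colors will be tabulated separately and tested for TLE4.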